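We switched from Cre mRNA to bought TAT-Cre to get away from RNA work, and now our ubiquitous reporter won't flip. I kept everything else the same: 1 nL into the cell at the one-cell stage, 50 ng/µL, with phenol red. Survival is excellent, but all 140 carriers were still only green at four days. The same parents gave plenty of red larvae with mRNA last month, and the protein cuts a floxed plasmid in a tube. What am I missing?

You're most likely injecting about twenty times too little protein. Your 1 nL delivers 50 pg, whereas TAT-Cre needs around 1 ng in a zebrafish egg, probably because each mRNA is translated many times but protein gets no such amplification. The tube assay shows that the enzyme is active, but not that this dose is enough in an embryo.

1. Raise the dose first, to 1 nL of 1 µg/µL. Lots and reporters vary, so compare 0.5, 1, 2 and 5 µg/µL, as far as your stock allows, with about fifty embryos each. Expect mostly mosaics at 0.5 ng, and heavy losses by 10 ng. Include a matched buffer-only control for the highest dose, since glycerol and salt can be toxic themselves. Choose the dose giving the most healthy larvae that are evenly red with no green at four days.

2. Dilute on ice just before use, in low-binding tubes, and spin briefly before loading. Ultrapure water is fine, but use the supplier's recommended buffer if you see precipitate.

3. If higher doses also fail, run your plasmid assay on the actual injection mix expelled from a needle, with and without phenol red. That will show whether you're losing activity during preparation.

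Inject some siblings with leftover mRNA as a positive control, if you have any. PCR across the lox sites at 24 hours will give you an early indication of excision.

If toxicity arrives before good switching, try a concentrated NLS-Cre without TAT, which you don't need for injection. Ready-made Cre mRNA would also spare you most of the RNA work.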